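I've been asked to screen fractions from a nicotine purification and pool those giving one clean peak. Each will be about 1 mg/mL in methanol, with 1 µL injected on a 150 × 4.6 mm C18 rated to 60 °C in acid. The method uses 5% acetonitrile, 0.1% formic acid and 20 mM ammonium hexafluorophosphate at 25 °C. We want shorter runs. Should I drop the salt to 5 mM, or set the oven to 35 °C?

The usual objection to warming an acidic eluent is column damage, but 35 °C is well inside this column's rating.

Both changes would bring the peak forward. One, however, does so by removing most of the reagent on which retention depends, while the samples keep arriving in something much stronger than the eluent. An additive can be making a method tolerant as well as retentive, and the tolerance may run out while retention still looks fine. Perhaps the injected plug disturbs the local equilibrium more easily when there is less additive around. I can't treat that as known.

What would that cost me? My pooling decision rests entirely on the outline of the peak. If methanol and scant hexafluorophosphate put a shoulder on it, I'll call a clean fraction impure and throw away product. A second injection might give me another outline altogether.

And that is a real risk with nicotine. At 5 mM, 1 µL in methanol can give distorted, irreproducible peaks, although it amounts to less than 0.1% of the void volume. At 20 mM and 25 °C it is tolerated. So I'll keep 20 mM and warm the column. As the temperature is new, I'll first overlay six injections of pure methanolic nicotine at my highest concentration, which should match in width and tailing, and confirm that the crude material's impurities still separate. If I'm ever forced down to 5 mM, I'll inject 0.5 µL or prepare the aliquots in mobile phase.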